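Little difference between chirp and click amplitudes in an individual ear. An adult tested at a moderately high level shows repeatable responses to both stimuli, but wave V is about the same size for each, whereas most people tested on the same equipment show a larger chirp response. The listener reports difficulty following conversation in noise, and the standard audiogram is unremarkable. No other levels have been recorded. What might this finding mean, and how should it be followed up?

This is most likely normal variation at that level. The chirp advantage shrinks as level rises, because excitation spreads and cochlear delays shorten, and some healthy ears lose it earlier than others. At high levels a chirp can also reduce the response from the cochlear base, probably because its low frequencies excite that region early, offsetting the gain elsewhere. Alone, the finding isn't evidence of synaptopathy or an explanation for the listening difficulty.

I would follow it up in this order:

1. Check otoscopy, tympanometry and insert fit, since a leak loses low frequencies and can change the comparison between stimuli.
2. Record both stimuli in both ears at the original level and at 40 and 60 dB nHL, with two interleaved runs of 2000 to 4000 sweeps. An advantage emerging at lower levels points to a level effect, while one appearing at the original level suggests fit or measurement noise.
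3. Compare absolute amplitudes with local norms. A large click response is reassuring, whereas two small responses merit checking electrodes and cochlear function.
4. Assess the complaint separately with a speech-in-noise test such as QuickSIN, extended high-frequency audiometry, otoacoustic emissions and acoustic reflexes.

If the advantage remains absent but everything else is normal, the chirp may simply suit that ear poorly. Prolonged click interpeak intervals, marked asymmetry or unilateral tinnitus would justify an otology referral. Otherwise, offer communication strategies, consider auditory processing assessment or a remote microphone if difficulty persists, and repeat the audiogram in a year.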